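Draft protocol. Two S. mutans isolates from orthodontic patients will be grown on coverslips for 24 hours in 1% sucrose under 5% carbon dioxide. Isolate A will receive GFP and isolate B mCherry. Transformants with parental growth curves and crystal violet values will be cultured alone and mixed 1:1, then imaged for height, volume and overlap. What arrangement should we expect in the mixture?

Comments. The draft ties each identity to a single marker, and approves the markers without examining the property being studied. In any such design, a marker's side effect can recur in every replicate and look like a dependable biological finding.

You might see red mounds in a green lawn and decide that B builds on a foundation laid by A. Yet an mCherry construct can itself make one clinical isolate aggregate, while another's architecture is unaffected. This rests on limited observation, and the protein has not been shown to be the cause. The arrangement cannot be forecast, and as drafted it could not be attributed to the isolates either.

Parental growth and biomass values do not establish neutral labeling, so choose the pair from single-strain images:

1. Make GFP and mCherry versions of both A and B.
2. Grow these four and both unlabeled parents separately, in at least three independent experiments.
3. Apply a common, spectrally separate counterstain and take five or more stacks per coverslip. Compare lawn or aggregate form, coverage, aggregate size and thickness.
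4. Eliminate strains that consistently depart from their parent beyond replicate variation. If no pair survives, change the reporter or vector.
5. Grow a surviving pair alone and mixed 1:1 at the same total inoculum. If all four survive, run both reciprocal mixtures and check that the arrangement follows the isolate.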